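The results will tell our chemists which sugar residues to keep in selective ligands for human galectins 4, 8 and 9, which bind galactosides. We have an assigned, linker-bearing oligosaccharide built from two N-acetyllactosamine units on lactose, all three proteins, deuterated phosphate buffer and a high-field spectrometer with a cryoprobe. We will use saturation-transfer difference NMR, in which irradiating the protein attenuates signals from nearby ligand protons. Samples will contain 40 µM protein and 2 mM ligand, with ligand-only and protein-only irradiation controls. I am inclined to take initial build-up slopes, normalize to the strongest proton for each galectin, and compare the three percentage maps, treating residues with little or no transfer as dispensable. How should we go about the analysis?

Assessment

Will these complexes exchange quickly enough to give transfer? Probably, since galectins bind sugars fairly weakly. But is exchange also fast compared with the change in resonance frequency on binding? A high field enlarges that change, and protons packed against aromatic side chains shift most. Those closest to the protein could therefore broaden until no transfer is detectable, leaving normalization to promote the sharper ones. Initial slopes cannot restore a missing peak.

Does fiftyfold excess protect us? The stated concentrations cannot decide that. There is experimental evidence that it sometimes does not, and that an important galactose can broaden severely with one galectin while behaving well with its relatives. The examples are too few to predict how all three will behave here.

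I would begin by comparing every assigned line in each off-resonance spectrum with the free ligand. Make percentage maps only for proteins causing no selective broadening. For any other, describe broadened residues as likely contacts alongside those showing transfer. I trust this well as a contact analysis, but the chemists should confirm binding of a shortened sugar before abandoning a residue.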